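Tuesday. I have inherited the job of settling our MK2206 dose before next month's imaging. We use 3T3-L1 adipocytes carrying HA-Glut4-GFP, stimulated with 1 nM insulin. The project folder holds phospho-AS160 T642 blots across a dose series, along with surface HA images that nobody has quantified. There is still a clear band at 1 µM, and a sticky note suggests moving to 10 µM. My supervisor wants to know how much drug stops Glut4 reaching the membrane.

What I need stopped is translocation, and that can be gone while plenty of T642 phosphorylation remains. Chasing the band risks overdosing. I'll quantify the images instead, dividing insulin's increase in background-corrected HA/GFP at each dose by its increase in vehicle, and take the lowest dose leaving at most 10%. Then I need cells with drug-resistant Akt2-W80A to respond normally at that dose, or I can't attribute the block to Akt. Other labs don't all see this mismatch, so I'll check our images against our blots.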